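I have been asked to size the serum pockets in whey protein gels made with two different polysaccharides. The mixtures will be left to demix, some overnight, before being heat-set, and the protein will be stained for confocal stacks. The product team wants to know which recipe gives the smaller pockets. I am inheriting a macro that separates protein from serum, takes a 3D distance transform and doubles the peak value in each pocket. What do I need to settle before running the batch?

The macro finds the biggest ball that touches no protein. That matches the pocket's width only if the pocket is empty, and I don't know that these will be. With a protein droplet of diameter d at the centre of a round pocket of diameter D, the ball has to fit beside it, and I get (D − d)/2. A 60 µm pocket with a 4 µm droplet would read 28 µm. Adjusting the threshold is no answer, since that droplet is correctly classed as protein. If one recipe had droplets and the other didn't, I could rank them backwards.

So my first job is to open the coarsest stacks from both recipes, especially the overnight ones, and look for protein islands within pockets. I'll scroll above and below each one. A strand crossing the image plane also looks like a dot, but it eventually joins a wall.

If there are islands, I'll measure the affected pockets by hand, straight across from wall to wall as though the droplets were absent. Those numbers may be more scattered, so they get their own column, labelled as approximate. I'll also measure some droplet-free stacks both ways, to see whether my hand measurements run larger than the macro's anyway.

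For a big batch, automatic filling seems worth an attempt. I'd duplicate the masks, find protein components completely surrounded by serum in 3D, relabel them as serum and rerun the transform, with the same rule for every recipe and time. Droplets clipped by the stack boundary will survive that, so I'd need agreement with my hand measurements before adopting it. Protein volume fraction must still come from the untouched masks.

I'll inspect first. Empty pockets go through the macro as it stands, and pockets with islands get remeasured before I send the team a ranking.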